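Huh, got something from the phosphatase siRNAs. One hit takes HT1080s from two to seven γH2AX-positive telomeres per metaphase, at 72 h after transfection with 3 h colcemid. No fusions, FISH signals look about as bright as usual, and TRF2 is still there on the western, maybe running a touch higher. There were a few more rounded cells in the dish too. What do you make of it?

My best bet is that the knockdown delays mitosis. Arrest beyond about four hours causes Aurora B-dependent telomere deprotection without fusions or shortening, and your rounded cells may have been stuck for hours before colcemid went in. The TRF2 shift could simply reflect more mitotic cells in the lysate. The more exciting possibility is that the phosphatase directly protects mitotic telomeres, perhaps by dephosphorylating TRF2. Some TRF2 basic-domain substitutions appear to shorten the four-hour lag, so extra phosphorylation might too, though that's a guess. Damage carried over from interphase comes third.

I'd film the cells from 48 to 72 h to measure mitotic duration and see whether the rounded ones are dying. Alongside, shake off and discard existing mitotic cells, then compare 0.5, 1 and 3 h of colcemid against control siRNA. Score interphase 53BP1 foci at telomeres in untreated cells too, since 3 h spreads alone can't tell you when the damage arose.

If shake-off removes the excess, mitotic delay explains it. A steeper rise from a normal baseline, with normal interphase counts, suggests a protective role in mitosis, while interphase foci point to partial uncapping or replication trouble. Suppression by about 40 nM hesperadin would support Aurora B involvement, provided the cells stay arrested.

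For the shift, compare mitotic cells from both knockdown and control on a Phos-tag gel, with and without lambda phosphatase. Before investing much more, confirm with two independent siRNAs and rescue with resistant wild-type versus catalytically dead phosphatase, since off-target mitotic effects are common.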